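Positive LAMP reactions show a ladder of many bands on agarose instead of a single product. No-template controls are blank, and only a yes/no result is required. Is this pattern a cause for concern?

No, a ladder is exactly what successful LAMP looks like. The reaction makes stem-loop products containing increasing numbers of target repeats, so you get many bands, often with a smear towards the well. With blank no-template controls, you can score these as positive.

For a yes/no result, I'd stop running gels, because opening positive tubes is the main source of carryover. Use a closed-tube readout such as 120 µM hydroxynaphthol blue, which turns from violet to sky blue, or a real-time fluorescent dye. Read at a fixed time, usually 30 to 60 minutes, alongside positive and negative controls.

If the primer set is new, check once that DNA from a known negative sample also stays blank.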